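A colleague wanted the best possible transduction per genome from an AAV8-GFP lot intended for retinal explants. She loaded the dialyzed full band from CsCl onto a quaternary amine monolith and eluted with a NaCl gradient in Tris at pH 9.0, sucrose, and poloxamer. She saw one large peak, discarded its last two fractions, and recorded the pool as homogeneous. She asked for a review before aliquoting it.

Her buffers lacked magnesium, so that peak cannot establish homogeneity. Full capsids with an externalized VP1 N-terminus survive CsCl banding and, without magnesium, mostly coelute with normal ones. Dropping two fractions would leave many behind.

She should rerun with 10 mM MgCl₂ in both gradient buffers, reject the separate peak following the main full peak, and neutralize promptly. She should not assume 2 mM will do for AAV8. The rejected particles seem less potent, but the evidence is slim, so she should compare fractions at several equal genome doses and expect a small gain.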